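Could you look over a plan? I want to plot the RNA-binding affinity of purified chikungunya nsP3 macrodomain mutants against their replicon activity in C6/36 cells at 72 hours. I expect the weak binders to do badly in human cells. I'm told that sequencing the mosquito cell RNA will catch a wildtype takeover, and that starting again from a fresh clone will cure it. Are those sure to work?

Yes, sequencing across the mutation reveals a takeover, which neither luciferase nor a polymerase-dead control can do. That matters for your plot, because at least one chikungunya double-alanine replicon looks fully active in mosquito cells while wildtype displaces it. A point like that could make binding seem irrelevant.

The fresh clone is only a sensible first attempt. It could remove contamination, but it cannot prevent reversion, which is the likelier origin.

Keep RNA from each of the three days. For every active mutant, Sanger sequence an RT-PCR product spanning the site from the 48 to 72 hour material, and look for double peaks. Run your input transcript and a no-reverse-transcriptase control beside it. If wildtype is present, drop that point, repeat from a checked clone and sequence again.

An all-mutant read could just be surviving transfected RNA. Confirm a clear excess over polymerase-dead by quantitative RT-PCR, then read the other coding sequence for compensating substitutions.

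Fit the curve with active mutants only after they pass those checks, and list the others as unresolved.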